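Switch off a dim light over an isolated primate retina, and the darkness is exactly what it was before. Some of the retina's output cells, however, can now answer faint flashes more strongly, probably because the light has loosened a brake in their circuit. Resetting the surroundings is easier than resetting living tissue.

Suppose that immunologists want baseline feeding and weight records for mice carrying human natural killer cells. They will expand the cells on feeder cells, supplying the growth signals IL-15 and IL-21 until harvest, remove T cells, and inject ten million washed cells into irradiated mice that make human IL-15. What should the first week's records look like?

The growth signals are the light, and washing is the off switch: it removes the stimulus while leaving the cells changed. What follows is particular to this system. Recipients can lose weight within 24–48 hours, usually briefly but drastically with some donors, probably because the cells arrive activated. The supposed baseline could therefore read low, recording an aftereffect of culture.

Recovery time is uncertain for the retina, but these cells have a working recipe. Wash them and culture them for the last 2–4 days in RPMI medium with 10% serum and no cytokines. On limited evidence, this prevents the dip and the accompanying release of inflammatory IFN-γ, while the cells still engraft. Pilot each donor with daily weighing, and look for stable weights before collecting the baseline.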